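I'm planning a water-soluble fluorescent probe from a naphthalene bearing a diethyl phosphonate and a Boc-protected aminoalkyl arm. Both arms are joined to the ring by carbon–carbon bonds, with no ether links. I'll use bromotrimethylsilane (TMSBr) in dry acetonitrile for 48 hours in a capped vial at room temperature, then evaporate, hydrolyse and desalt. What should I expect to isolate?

People usually fear that TMSBr will cut a linker, but your carbon–carbon connections are safe. I'd look instead at the long wait that a newly exposed group faces in a reactive solution. That gives unplanned chemistry time to turn one compound into several. Lipid analysts meet this when dimethyl disulfide and iodine, used to mark a double bond, replace an acetate next door and produce two isomers.

In your vial, the amine will share the solution with two equivalents of ethyl bromide from the phosphonate. Expect your probe, possibly mixed with its N-ethyl derivative, which simple desalting is unlikely to remove. The weight would then overstate your yield. For your scaffold this is a suspicion, since the evidence comes from piperidines.

Don't count on room temperature or lack of base to prevent that alkylation. On a small portion, combine 3-mercaptopropyl silica (three to four equivalents of thiol) with six equivalents of triethylamine, then add about five of TMSBr at 0 °C and let it warm. After workup and thorough desalting, check any +28 mass peak by NMR: methylene protons near 3.2 ppm suggest N-ethyl, and those near 3.9 suggest surviving ester.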